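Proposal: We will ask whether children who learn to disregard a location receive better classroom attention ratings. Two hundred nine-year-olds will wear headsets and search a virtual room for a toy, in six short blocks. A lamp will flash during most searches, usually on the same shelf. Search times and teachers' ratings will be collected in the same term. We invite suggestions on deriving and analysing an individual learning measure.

Review: Any measure based on time saved at the usual shelf will depend on how much time the child stood to lose. When a background trait feeds a measure, those who share the trait get singled out for the wrong reason. In protein phylogenies, slowly evolving sequences can form a convincing but false family, probably through the ancestral residues that they all retain.

The background trait here is the lamp's power to capture attention. Adults who are captured more on screen tasks score higher on suppression. If that carries over to children in headsets, the least attentive pupils could emerge as the best learners.

I recommend calculating suppression as rare-shelf minus usual-shelf time, and capture as rare-shelf minus no-flash time, from separate sets of rare-shelf trials. Check whether they correlate, and present the association with ratings before and after controlling for capture. If it disappears, learning cannot be distinguished from distractibility.

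The adult score can also owe its apparent reliability to a few extreme individuals. Prespecify a bivariate outlier rule for odd-trial against even-trial scores, and report reliability and both correlations with and without the flagged children.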